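A violet pigment at m/z 551.15 looks like betanin. But in Nicotiana leaves given beet pigment genes without a sugar-attaching enzyme, it is mainly gomphrenin I, probably because a host enzyme puts the glucose elsewhere. The two are isomers, so measuring mass more accurately cannot tell them apart.

Similarly, the fast gel band taken to be lipid-linked LC3B protein can include a soluble intermediate. Omitting ATP removes both, so that control reassures falsely, and the membranes must be spun down to distinguish them. In each case, two things give the same reading, and repeating it more carefully won't expose them.

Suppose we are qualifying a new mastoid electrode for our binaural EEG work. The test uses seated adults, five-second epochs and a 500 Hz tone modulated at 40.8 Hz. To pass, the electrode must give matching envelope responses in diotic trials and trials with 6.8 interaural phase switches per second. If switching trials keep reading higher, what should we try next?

This test also trusts one reading to represent one source. The switching response has a sixth harmonic at 40.8 Hz, which shares the envelope bin as the isomer shares a mass and the intermediate a band. Longer epochs will help no more than extra decimal places of mass, and we could end up rejecting a good electrode.

Although isolated phase changes suppress the 40 Hz response, a modest excess is expected with periodic switching, and the harmonic may cause it. We have no way to spin out a harmonic, so test where it should have faded.

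1. Average complex spectra and inspect 34.0 and 47.6 Hz in both conditions.
2. Compare any switching peaks with the excess, rather than the whole envelope response. Don't subtract them, since the sum depends on phase.
3. If the sizes are similar, judge existing recordings by nonharmonic noise and artifact rejection rates.
4. Repeat with 81.6 Hz modulation, interleaving diotic trials with equally large phase jumps. The amplitudes should now agree more closely.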